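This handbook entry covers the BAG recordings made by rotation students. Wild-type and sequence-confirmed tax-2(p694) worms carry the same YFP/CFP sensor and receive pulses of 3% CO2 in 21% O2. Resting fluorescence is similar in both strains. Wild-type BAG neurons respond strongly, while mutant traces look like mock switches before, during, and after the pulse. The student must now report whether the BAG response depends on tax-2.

1. Look for any response left in the mutant. A promoter allele such as p694 can mislead when something survives and is called independent of the gene, as can happen with the late CO2 rise in AFD. A true null is then needed. Nothing survives in these BAG traces, so proceed with the two strains you have.

2. Calculate (Rf − R0)/R0 for each animal, taking R0 as the mean YFP/CFP ratio before the pulse and Rf as the mean during the response. Use identical windows for both strains so that the values are comparable.

3. Plot the genotypes beside their mock switches, with one point per animal. The mocks show the noise, and the similar brightness means a faint sensor cannot explain the flat traces.

4. Report that the BAG response requires tax-2. The promoter deletion already abolishes it, so there is no remaining activity for a null to explain.

5. Limit the statement to BAG, because the same deletion may affect expression differently in other neurons.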